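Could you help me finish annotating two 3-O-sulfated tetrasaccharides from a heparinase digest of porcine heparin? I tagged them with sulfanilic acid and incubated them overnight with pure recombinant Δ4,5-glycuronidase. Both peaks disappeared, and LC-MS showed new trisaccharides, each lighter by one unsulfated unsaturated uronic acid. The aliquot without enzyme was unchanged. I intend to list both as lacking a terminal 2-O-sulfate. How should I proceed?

Record a free terminal 2-OH for both compounds, citing their cleavage as the evidence. Glycuronidase results become ambiguous when a 3-O-sulfated tetrasaccharide survives, since these compounds often resist with or without a 2-O-sulfate. A survivor would need testing with Δ4,5 2-O-sulfatase. Both of yours were converted to the expected trisaccharides, a reaction that a terminal 2-O-sulfate would have blocked, so your reading holds. Put the parent and product masses in your table, save the control trace, and limit this annotation to the terminal 2-position.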